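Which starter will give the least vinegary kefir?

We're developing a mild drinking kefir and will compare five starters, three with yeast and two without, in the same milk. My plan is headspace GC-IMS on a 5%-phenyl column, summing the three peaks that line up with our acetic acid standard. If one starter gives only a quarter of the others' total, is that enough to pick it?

No, because you might just be picking the least aromatic drink. There is a setup on which ethyl acetate and diacetyl between them mimic three acid peaks, while several hundred mg/L of real acetic acid in kefir can go unnoticed. It isn't built into 5%-phenyl columns, and labs see different things, so test your machine.

Get acetate assayed independently for every starter, and run the acid and both aromas one at a time. Does the low-signal kefir contain at least as much acid as the others? If such samples lack the peaks, pencil in aroma names, but only where your standards agree.

Then spike one kefir to double its acid and run it beside an unspiked portion at equal pH. Anything that doesn't increase isn't reporting acid. An increase doesn't exclude overlap.

Leave the settings alone unless standards collide. For diacetyl, take the drift tube to roughly 120 °C if it's able, then confirm separation by rerunning all three. For leftover overlap, I'd try a polar column first.

For this round, shortlist your starter on assayed acetate.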